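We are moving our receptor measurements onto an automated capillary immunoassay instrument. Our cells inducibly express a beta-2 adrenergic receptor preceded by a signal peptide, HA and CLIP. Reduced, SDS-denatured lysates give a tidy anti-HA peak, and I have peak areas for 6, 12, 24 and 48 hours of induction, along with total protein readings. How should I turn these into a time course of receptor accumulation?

A receptor tagged this way can lose recognition by anti-HA as it matures, and denaturing it does not guarantee that recognition returns. Capillaries depend on antibody binding just as membranes do. Your tidy peak might represent a small immature pool while most of the receptor accumulates unseen.

First, run the same lysates with anti-SNAP antiserum that cross-reacts with CLIP, at loadings within the linear range. Look for an additional peak at higher apparent mass.

Next, establish peak identities with that antiserum. Load parental and uninduced samples, plus one induced in the continuous presence of about 6 µM tunicamycin. Genuine peaks will be missing from the parental trace, and the mature, N-glycosylated peak should give way to a lower-mass one with the drug. Rely on these controls, since capillary sizes can differ from gel sizes.

Then integrate above baseline and plot (mature area + immature area) / total protein against time. Plot the mature share as well, because processing may shift during induction.

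The warning rests on qualitative blots of a single construct, so overlay your two antibody traces. If their patterns agree throughout, either antibody will serve.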